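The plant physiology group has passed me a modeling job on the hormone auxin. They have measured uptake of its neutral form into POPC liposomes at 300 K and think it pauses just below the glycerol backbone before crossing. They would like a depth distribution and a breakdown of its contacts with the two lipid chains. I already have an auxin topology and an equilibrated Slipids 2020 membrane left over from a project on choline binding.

Reusing that membrane is tempting, but auxin would sit just where its parameters are weakest. The update improves headgroups while raising the sn-1 order error about fourfold and placing the esters side by side in depth. I would never see this in the area per lipid. My default should be original Slipids.

First I will run both versions without hormone, with matching settings and 1.4 nm cutoffs. For each hydrogen I need S = ⟨3cos²θ − 1⟩/2, using the C–H angle to the normal. I will score the headgroup with glycerol, sn-1 and sn-2 separately against NMR, since pooling hides the damage. Differences over 0.02 within the sn-1 C2 or C3 hydrogen pairs will count against a version.

Then I will subtract the sn-1 ester's mean distance from the center from that of sn-2. The answer should be positive beyond its block-averaged error.

If the original passes, I will use it and flag glycerol contacts as uncertain. The offset is inferred from structure, and I cannot assume how auxin responds, so the chain breakdown gets run both ways.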